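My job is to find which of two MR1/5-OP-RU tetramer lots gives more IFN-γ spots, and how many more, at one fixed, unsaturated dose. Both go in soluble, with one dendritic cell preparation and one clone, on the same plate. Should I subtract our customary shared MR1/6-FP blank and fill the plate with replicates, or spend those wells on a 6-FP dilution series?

Uneven development between plates would be the obvious worry, but I have only one plate. I do notice that my blank contains a reagent, and a blank with activity of its own makes everything measured against it look smaller. MR1/6-FP can behave that way: silent when plate-bound, it can stimulate a clone at high doses with dendritic cells, for unknown reasons.

To mislead me, though, the blank would have to survive into my answer. I want lot A minus lot B, and the same count comes off each, so it cancels however large it is. I am reporting neither a ratio nor ligand specificity.

I'll keep the shared blank, use the spare wells for replicates, and report the difference with its confidence interval.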